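Labelled thyroid hormone added to young brain organoids can yield no detectable product in the medium, although disrupted tissue converts it readily. Intact cells possibly trap or degrade what they make, so sampling outside them misses the enzyme.

T cells can similarly recognise normal cells, and release granules at them, while making hardly any of the cytokine TNFα, which probably takes stronger stimulation. Screening by cytokine misses that recognition. Both assays put another hurdle between activity and signal.

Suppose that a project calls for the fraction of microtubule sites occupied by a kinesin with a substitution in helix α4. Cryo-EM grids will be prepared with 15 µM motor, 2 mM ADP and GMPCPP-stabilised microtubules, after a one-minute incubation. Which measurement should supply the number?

Choose one without such a hurdle, or whatever fails to clear it will be counted as absent. For the familiar 80 Å layer line, binding is the activity, and holding still is the counterpart of exporting hormone or making cytokine. If this substitution lets attached heads rock, the line will understate coverage.

Since the line reports order as well as occupancy, take the number from density:

1. Make real-space averages of unselected mutant, bare and saturated wild-type segments, matching defocus and protofilament number.
2. Average axially, scale to the tubulin wall, and integrate a broad outer band, M.
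3. Calculate (M − M_bare)/(M_saturated − M_bare), validating this provisional score on control replicates.
4. Back it with co-sedimentation in the same ADP buffer, because very mobile heads may escape averaging.
5. Report a weak line with substantial density as disorder.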